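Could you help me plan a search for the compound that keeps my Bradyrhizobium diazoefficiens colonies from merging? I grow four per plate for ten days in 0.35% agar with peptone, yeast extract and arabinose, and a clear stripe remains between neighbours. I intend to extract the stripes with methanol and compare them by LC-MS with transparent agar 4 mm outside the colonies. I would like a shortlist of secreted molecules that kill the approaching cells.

Establish what lives in both samples first. Expect roughly 10⁸ CFU/ml in the stripe and 10⁷ at your outer position. Assuming a steep decline from the visible edge can put the latter a hundredfold too low. Methanol would extract those cells too, so a peak enriched in the stripe could simply reflect tenfold more biomass.

1. Check these approximate, single-strain figures on your plates. Mix 100 µl of agar with 900 µl of diluent, vortex for 30 seconds, shake for 10 minutes and vortex again.
2. Plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶. After about five days, divide the mean count by (0.02 ml × total dilution) to obtain CFU/ml.
3. Test for killing with live/dead staining and transfer of stripe agar to fresh medium. The cells may be alive with their growth and motility suppressed.
4. Gently separate and filter the agar fluid before adding solvent, and analyse the cell-containing fraction separately. Take your blank from an uninoculated plate.

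If the cells are largely alive, screen your candidates for inhibition of growth and swimming.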